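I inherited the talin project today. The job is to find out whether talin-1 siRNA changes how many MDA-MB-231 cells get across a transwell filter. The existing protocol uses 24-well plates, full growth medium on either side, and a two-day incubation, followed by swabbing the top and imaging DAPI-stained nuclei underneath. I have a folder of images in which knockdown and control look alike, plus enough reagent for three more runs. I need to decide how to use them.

A nucleus appears in these images only if its cell both crossed the filter and held on until fixation. Two days with serum on both sides gives cells plenty of opportunity to let go, and talin helps them grip. The knockdown could be sending extra cells to the bottom of the well without changing these pictures. With the old plates gone, I can speak only about retention.

My new runs therefore need lower-well counts. After easing out each insert, I'll spin down the medium beneath it and count live cells. I'll fix the floor in 70% ethanol, rinse gently twice with PBS, and score about eight random fields at 100×.

Each field mean gets multiplied by surface area over field area, using 1.9 cm² for the floor and 0.33 cm² for the filter. Then I'll tabulate attached cells, shed cells, and their sum.

If only the shed number rises, more cells have accumulated beyond the filter. Before calling that more crossing, I'll check viability and use one run to block division with a nontoxic dose of mitomycin C.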